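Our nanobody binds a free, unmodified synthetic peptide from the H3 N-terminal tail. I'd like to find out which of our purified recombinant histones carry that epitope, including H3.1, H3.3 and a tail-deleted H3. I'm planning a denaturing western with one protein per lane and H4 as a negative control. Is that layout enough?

Yes, it is. Separate lanes can mislead when binding requires two subunits together, as chromatibody's binding to H2A–H2B does. Your nanobody already binds a free peptide, so its epitope lies within one chain and needs no partner. There is no reason to add assembled complexes or an overlay. Load equal amounts, check transfer with a total protein stain, and probe a duplicate blot with nanobody preincubated with excess peptide. Go ahead with one histone per lane, and score bands that the peptide competes away as proteins carrying the epitope.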